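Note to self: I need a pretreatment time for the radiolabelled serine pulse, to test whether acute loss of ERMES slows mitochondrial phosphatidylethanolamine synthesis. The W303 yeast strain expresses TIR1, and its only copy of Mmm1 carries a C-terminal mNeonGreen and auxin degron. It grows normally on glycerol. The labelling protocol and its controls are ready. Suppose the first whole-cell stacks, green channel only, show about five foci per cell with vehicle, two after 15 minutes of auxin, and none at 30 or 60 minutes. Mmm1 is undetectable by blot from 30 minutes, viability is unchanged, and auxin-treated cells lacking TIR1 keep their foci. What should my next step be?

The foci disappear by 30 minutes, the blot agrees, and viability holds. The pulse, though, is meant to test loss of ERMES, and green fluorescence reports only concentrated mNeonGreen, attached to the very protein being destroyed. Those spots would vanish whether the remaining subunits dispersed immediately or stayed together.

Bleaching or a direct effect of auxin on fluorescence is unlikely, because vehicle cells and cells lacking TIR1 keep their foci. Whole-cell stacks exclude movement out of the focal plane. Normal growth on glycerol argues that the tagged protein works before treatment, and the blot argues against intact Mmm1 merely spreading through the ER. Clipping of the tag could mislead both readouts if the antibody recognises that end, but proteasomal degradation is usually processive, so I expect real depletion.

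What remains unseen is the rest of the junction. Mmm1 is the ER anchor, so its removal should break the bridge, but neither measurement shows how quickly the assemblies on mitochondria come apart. Would knowing that change my pretreatment time? If the partners have dispersed by 30 minutes, ERMES is gone. If they are still clustered, they lack the subunit that anchors them to the ER and forms part of the lipid path, so they are still not working ERMES. The degron is on the only copy of Mmm1, which leaves no untagged pool to complete the bridge. Either picture would lead me to the same pulse.

The choice therefore rests on when Mmm1 itself is gone. At 15 minutes, two of about five foci remain, and residual transfer could hide an effect. At 30 minutes, both imaging and the blot show nothing detectable. Waiting until 60 minutes gains no measurable depletion and gives mitochondrial shape and lipid composition longer to drift.

My next step is to run the radiolabelled serine pulse after 30 minutes of auxin, with the controls already prepared. I will keep auxin in the medium during labelling so that newly made Mmm1 does not accumulate. I am confident that this tests acute loss of ERMES. I am less sure how much synthesis will slow, since other routes can also supply phosphatidylserine.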